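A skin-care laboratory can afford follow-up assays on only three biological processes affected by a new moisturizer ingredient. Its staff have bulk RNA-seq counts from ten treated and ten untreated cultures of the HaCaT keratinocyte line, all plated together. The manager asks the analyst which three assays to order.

A rushed shortlist could spend the budget on falsely enriched processes.

1. How would they arise? In uniform cultures, abundant changed genes get extreme signal-to-noise scores that label-permuting gene-set enrichment analysis (GSEA) mistakes for pathway responses.

2. What reveals this? Look for low edgeR dispersions and score boxplots that widen steadily across 1,000-gene bins of increasing count.

3. What should then guide the order? Rank all expressed genes by signed score and use unweighted preranked GSEA with gene-set permutation. Because gene correlation can flatter those results, favor processes that camera also supports.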